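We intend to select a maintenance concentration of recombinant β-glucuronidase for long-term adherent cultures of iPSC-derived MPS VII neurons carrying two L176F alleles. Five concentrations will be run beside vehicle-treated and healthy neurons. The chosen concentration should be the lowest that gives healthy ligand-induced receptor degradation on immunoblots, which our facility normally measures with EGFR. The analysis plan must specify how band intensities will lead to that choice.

Make loss of the coxsackievirus and adenovirus receptor (CAR) the endpoint that selects the concentration. Untreated neurons of this model retain CAR after stimulation, and replacement enzyme returns its loss to around normal. EGFR declines regardless of treatment, so ranking on it would let even vehicle pass.

Every group will be assayed for both receptors, using EGF for EGFR and canine adenovirus type 2 fiber knob for CAR, with ligand-free controls. Progenitors are excluded because this patient's progenitors have no such defect to correct.

A healthy-neuron pilot will begin with 15 minutes of binding at 4°C and 200 ng/mL, then a chase in fresh medium at 37°C. Provisional harvests are 0, 0.5 and 2 hours for CAR and 0, 0.5, 4 and 24 hours for EGFR. We will fix the schedule once healthy loss is clear, expecting CAR to fall by more than half.

Fractional loss equals 1 − (stimulated signal ÷ time-matched unstimulated signal), after loading correction. We will adopt the lowest concentration reaching a prespecified healthy range and describe it as restoring CAR loss.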